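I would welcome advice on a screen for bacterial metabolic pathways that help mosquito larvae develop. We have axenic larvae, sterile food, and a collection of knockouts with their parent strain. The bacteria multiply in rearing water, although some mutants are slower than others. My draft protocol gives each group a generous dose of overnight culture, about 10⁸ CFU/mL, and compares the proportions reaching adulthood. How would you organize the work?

The most valuable change is to start near 10³ CFU/mL. At your proposed density, a substantially defective mutant can look just like its parent, probably because larvae feed on cells stocked with nutrients from the culture medium. A sparse start makes the bacteria build their biomass from the larval food.

1. Try the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside uninoculated larvae. Adopt the lowest dose that reliably gives adults. This check matters because the evidence covers few mutants and no best density is known.
2. Give every strain that dose, using washed cells and equal rations, and verify it by plating. Retesting only high-dose hits would leave hidden defects undiscovered.
3. Deal with slow growers by counting CFU in water over time and in washed larvae, including fourth instars.
4. Keep 10⁸ CFU/mL as a test for rescue.
5. Compare adulthood in a binomial mixed model with random effects for experiment and any shared flask.

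Follow up poor development at normal counts by complementation. Where counts are also low, try intermediate doses before deciding.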